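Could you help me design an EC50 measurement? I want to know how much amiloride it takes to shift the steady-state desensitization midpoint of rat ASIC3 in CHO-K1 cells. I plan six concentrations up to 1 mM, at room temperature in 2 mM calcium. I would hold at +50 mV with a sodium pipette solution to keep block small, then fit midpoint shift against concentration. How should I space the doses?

Change the voltage before choosing doses. Under your conditions, even 1 mM shifts the midpoint only about 0.1 pH unit, against roughly 0.4–0.7 at −70 mV. Depolarizing removes most of your signal as it relieves block, probably because both involve the pore.

First compare −70 and +50 mV with the same pipette solution, since a contribution from internal sodium hasn't been excluded. Apply pH 6.9 for 20 seconds with and without 1 mM amiloride, test at drug-free pH 6, and normalize to steps from pH 8. You want matching control desensitization at the two voltages and clear protection at −70 mV.

Then collect full conditioning curves at half-log dose intervals. Hold calcium at 2 mM, because more calcium shrinks the shift. Try longer conditioning too, as amiloride delays desensitization. Subtract each drug midpoint from its control and fit:

shift = maximum × Cⁿ / (EC50ⁿ + Cⁿ)

Here C is concentration and n is the Hill coefficient. Run the series at −70 mV and, if it approaches a plateau, report an apparent EC50 for that voltage.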